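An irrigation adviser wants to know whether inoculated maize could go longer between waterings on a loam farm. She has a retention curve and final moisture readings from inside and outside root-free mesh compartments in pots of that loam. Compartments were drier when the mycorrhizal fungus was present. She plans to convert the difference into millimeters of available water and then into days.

**Why might her schedule leave the crop thirsty?** Mesh can interrupt flow in drying loam despite careful packing. Hyphae may only recover water that would move freely in a field.

**What should she measure first?** She should log potentials above and below mid-height in evaporating, fungus-free cores with and without mesh there. With outside pot potential as the upper reading, the lower readings predict compartment moisture through the retention curve.

**What would suggest extra water?** Controls should match the mesh prediction, and colonized compartments should be drier than the no-mesh prediction beyond replicate uncertainty. Merely matching it justifies no extra days.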